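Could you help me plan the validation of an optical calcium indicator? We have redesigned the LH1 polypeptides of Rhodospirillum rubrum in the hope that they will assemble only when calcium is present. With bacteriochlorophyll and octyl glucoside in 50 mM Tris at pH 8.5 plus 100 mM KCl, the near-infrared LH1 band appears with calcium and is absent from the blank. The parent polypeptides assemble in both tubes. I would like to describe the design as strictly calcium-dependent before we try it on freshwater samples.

Your priority is to see whether the blank stays blank without KCl. Your buffer's ionic strength is about 0.115 M, and roughly half that can erase a barely stable design's calcium-free assembly. In a more dilute sample, your indicator might switch on by itself. The parent cannot settle this, since a robust wild type can tolerate salt that defeats an engineered pair. Nor will classic phosphate help, as it sits near 0.12 M and precipitates calcium.

First, tally the ions in each mixture using I = ½Σcz², with c in moles per liter and z the charge. Count any chelator in the blank, and aim for about 0.02 M or just below.

Second, make up 2.175 g Tris base and 1.105 g Tris hydrochloride to 500 mL. This gives an ionic strength near 0.015 M, provided you add no salt and do not back-titrate.

Third, mix your redesigned α with its matching β, since a parental partner may fail. Add pigment and take the octyl glucoside from 0.9% to 0.75% and then about 0.64%, scanning to find where B820 forms best.

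Fourth, divide the mixture among three tubes. Keep one as it is, bring one to 5 mM CaCl₂, and bring one to 15 mM NaCl, which matches the extra 0.015 M from the calcium salt. Scan before and after cooling to 4 °C.

Fifth, repeat at rising salt concentrations up to your present level. My figures have a narrow basis and may not transfer to your species, so this series defines your working range.

Finally, measure B820 and LH1 against free pigment, treating peak wavelength as a separate result. If yields are poor, try the carotenoid native to the species that supplied your calcium site.

Should a weaker band emerge in the low-salt blank, describe the design as calcium-enhanced, and quote the fold increase and ionic strength. Should none emerge, claim only that calcium-free assembly was undetectable in the conditions you tested.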